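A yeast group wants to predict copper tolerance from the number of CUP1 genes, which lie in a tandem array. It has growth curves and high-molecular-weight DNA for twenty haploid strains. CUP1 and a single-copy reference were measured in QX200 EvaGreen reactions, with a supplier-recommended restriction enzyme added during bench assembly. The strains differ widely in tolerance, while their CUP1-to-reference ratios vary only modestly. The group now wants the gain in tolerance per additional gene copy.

The slope depends on what those ratios count, which follows from how droplets fill.

Molecules enter droplets at random. If the mean number of target-bearing molecules per droplet is λ, the negative fraction is exp(−λ), so λ = −ln(negative fraction). The number of genes on each molecule appears nowhere in this expression.

Let g be the number of genomes per droplet, so that the reference gives λ = g. An array of N copies has N − 1 junctions. If each is cut with probability p before partitioning, the array yields an average of 1 + p(N − 1) target-bearing pieces. Ignoring shearing, the measured ratio is therefore R = 1 + p(N − 1).

Only when p approaches one does R equal N. As p approaches zero, every strain appears to have one copy. In this idealized model, cutting half the junctions doubles the apparent tolerance gained per copy. Replicate wells share the error and cannot expose it.

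Adding a recommended enzyme does not ensure a high p. In this supermix, HindIII-HF and BamHI-HF may barely cut at room temperature yet work at 37 °C, whereas ScaI-HF can cut on the bench. That knowledge is limited to one laboratory and formulation and supplies no value for p, so cutting must be established directly.

1. Select an enzyme that cuts between CUP1 copies and spares both amplicons.
2. Combine about 140 ng of DNA with 5.5 U of enzyme in 22 µL of 1× supermix.
3. Incubate parallel tubes for 15 minutes at room temperature and 37 °C.
4. Compare them on agarose with uncut DNA and a digest in the enzyme's own buffer.
5. Adopt a condition reproducing the digested smear. Failing that, change enzymes, or digest separately and dilute into the mix.
6. Confirm that warming leaves blanks unchanged and that R matches a predigested or known sample, because a smear cannot establish that p equals one.

Then remeasure the strains and fit tolerance against the new ratios.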